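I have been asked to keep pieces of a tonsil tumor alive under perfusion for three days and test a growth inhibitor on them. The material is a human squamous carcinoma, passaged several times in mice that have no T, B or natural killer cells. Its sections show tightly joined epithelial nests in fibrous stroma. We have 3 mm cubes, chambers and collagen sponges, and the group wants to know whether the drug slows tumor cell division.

The word tonsil makes me pause over the mount. Lymphoid tissue sheds cells and loses viability between sponges, probably because lymphocytes are loosely anchored. For that material I would use 0.5% agarose, which still lets a few circulating CAR T cells reach and kill B cells. These pieces, though, are cohesive carcinoma from hosts without lymphocytes, so there is no loose lymphoid population to retain. I will use the normal collagen sandwich, perfuse with drug or vehicle, and compare proliferation in sections on day three, keeping fresh pieces as my baseline.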